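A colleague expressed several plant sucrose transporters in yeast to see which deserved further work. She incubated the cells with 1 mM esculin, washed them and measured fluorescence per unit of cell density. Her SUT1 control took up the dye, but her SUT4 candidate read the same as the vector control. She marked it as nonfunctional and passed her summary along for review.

The verdict goes beyond the data. Her concentration suits high-affinity carriers like SUT1. A low-affinity SUT4 may be so sparsely occupied at 1 mM that its uptake vanishes into background altogether, and the bright control cannot exclude that.

The essential revision is to repeat the incubation with 8 mM esculin in 25 mM phosphate buffer at pH 5. Support for that recipe is thin, resting on potato SUT4, and experience differs between laboratories. She should therefore test it on her own candidate with a series of 1, 2, 4 and 8 mM, making sure the dye stays dissolved. Each level needs its own vector control because background may climb too.

Once a concentration reproducibly separates the strains, she should add 20 mM sucrose during uptake, with glucose and sorbitol in separate wells. A partial drop that clearly exceeds the effect of either control supports specific transport. If the strains never separate, the entry should read "unresolved" until she has tested radiolabelled sucrose.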